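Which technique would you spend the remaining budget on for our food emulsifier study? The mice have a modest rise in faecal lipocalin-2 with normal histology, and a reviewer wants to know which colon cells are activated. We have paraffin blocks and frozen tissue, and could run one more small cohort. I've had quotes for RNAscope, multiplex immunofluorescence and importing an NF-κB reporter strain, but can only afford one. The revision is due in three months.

I'd choose RNAscope. It works on your blocks and locates cytokine transcripts whose proteins stain poorly. Multiplex immunofluorescence is better only if the reviewer means immune infiltration, and importing a strain would probably overrun your deadline.

1. Run qPCR on the frozen colon for Lcn2, Cxcl1, Tnf, Il1b and Nfkbia, and pick the best two.

2. Check the blocks with Ppib and dapB control probes. Use the extra cohort only if the RNA is poor, fixing Swiss rolls in formalin for 24 hours.

3. Pair your targets with Epcam and Ptprc to separate epithelium from leukocytes, including inflamed colon as a positive control.

4. Score five or six mice per group blind in QuPath, treating each mouse as one replicate. Match regions carefully, because proximal and distal colon differ at baseline.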